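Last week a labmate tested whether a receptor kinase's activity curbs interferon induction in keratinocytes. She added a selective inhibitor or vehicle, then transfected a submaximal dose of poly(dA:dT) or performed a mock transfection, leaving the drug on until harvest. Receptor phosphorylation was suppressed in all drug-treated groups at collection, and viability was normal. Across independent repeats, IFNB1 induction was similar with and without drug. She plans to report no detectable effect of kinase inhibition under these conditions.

Her reading is sound. A similar experiment done with a hairpin would need the target transcript measured after stimulation, because DNA transfection can sometimes undo silencing and conceal an effect. She blocked the kinase with a drug, so there was no silencing to undo, and the phosphorylation data show that the block was in place at collection. No extra transcript measurement is called for.

She should finish in the normal way. For every sample, she takes IFNB1 Cq minus reference Cq, then tests the drug-by-DNA interaction on those values, with each independent repeat as a block. The figure should show all four groups relative to mock-transfected vehicle cells, together with the phosphorylation blot. A confidence interval for the interaction will tell readers how large an effect could have been missed.

Her submaximal dose makes a ceiling on the response unlikely. The conclusion should stay worded around kinase activity, since the receptor protein is still present, and around poly(dA:dT), which can signal through both STING and RIG-I. She can write it up as planned.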